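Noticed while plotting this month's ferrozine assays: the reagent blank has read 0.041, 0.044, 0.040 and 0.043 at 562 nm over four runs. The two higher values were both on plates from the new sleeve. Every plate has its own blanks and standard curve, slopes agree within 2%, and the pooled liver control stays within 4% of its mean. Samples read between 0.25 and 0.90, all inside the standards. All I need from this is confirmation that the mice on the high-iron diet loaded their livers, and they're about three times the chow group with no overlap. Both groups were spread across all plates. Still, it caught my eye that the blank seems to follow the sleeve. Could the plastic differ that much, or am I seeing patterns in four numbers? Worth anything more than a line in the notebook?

A line in the notebook is all it deserves. Your assay is behaving well, and the high-iron mice loaded their livers.

The plastic could differ that much. Your two pairs of blanks average 0.0405 and 0.0435, and a difference of 0.003 is plausible between plate lots. It is also ordinary variation between runs, and four numbers cannot separate the two explanations. With two plates from each sleeve, the two highest readings would land on the new sleeve by chance one time in six.

Either way, it cannot affect your conclusion. Each plate's own blank removes any constant offset, and even uncorrected, 0.003 is only about 1% of your lowest sample reading, against a threefold effect. The slopes and pooled control show that the runs agree, and spreading both groups across all plates protects the comparison.

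I'd write, "Blanks 0.040 to 0.044, the higher two on plates from the new sleeve; slopes within 2%, pooled control within 4%; no action needed." Add the lot number if it's handy, and go ahead with the figure.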